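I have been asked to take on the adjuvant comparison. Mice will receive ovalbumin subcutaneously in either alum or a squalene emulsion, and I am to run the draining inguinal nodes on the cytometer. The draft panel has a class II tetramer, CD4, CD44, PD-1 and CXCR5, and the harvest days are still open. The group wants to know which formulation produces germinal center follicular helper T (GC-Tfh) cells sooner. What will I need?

Since the question is about timing, everything depends on when I allow a cell to count. In the draining nodes of flu-infected mice, PD-1^hi CXCR5^hi cells turn up before GCs, and their Bcl6 is only intermediate, far under what that gate shows later. If that happens here, an adjuvant could win just by filling the gate quickly. The flu results vary by lab, and the pattern isn't established for protein immunization, so I will check both arms.

First, I need harvests just before GCs form and at their peak. I can't assume the flu schedule of days 6–7 and 14 carries over. I will locate those points with a pilot, counting GC B cells and imaging GL7+ IgD-negative areas, and keep both readouts in the main experiment.

Second, I will divide tetramer-positive CD44^hi CD4+ cells into CXCR5-negative, intermediate and high gates. The boundaries and instrument settings must stay the same across days and adjuvants.

Third, I will add intracellular Bcl6 staining and take the mean fluorescence intensity (MFI) of each gate, plus naive CD4+ cells. This matters most, along with GC status, because percent positive could look alike at two quite different levels of expression.

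Fourth, for each mouse I will work out (high-gate MFI − naive MFI) / (intermediate-gate MFI − naive MFI). Something near 1 tells me that the high gate is still intermediate for Bcl6. I have no validated cutoff, and the intermediate gate may itself change with time, so raw MFIs go in the same table.

Then I can decide for each formulation. Where the high gate fills only once GCs are present, I will use ordinary gating. Where it fills earlier but already has peak Bcl6, I will date GC-Tfh cells from the B cell counts and images. Where it fills earlier with intermediate Bcl6, I will date them from the rise in Bcl6 together with the appearance of GCs.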